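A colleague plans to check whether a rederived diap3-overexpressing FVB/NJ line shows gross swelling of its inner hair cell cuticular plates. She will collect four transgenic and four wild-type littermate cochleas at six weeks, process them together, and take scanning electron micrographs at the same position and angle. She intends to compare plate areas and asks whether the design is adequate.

The design is adequate. Plate area becomes a concern in older animals: in one FVB/NJ colony, wild-type inner hair cell plates are enlarged and knobbed by four months, and surface area then cannot distinguish them from diap3-related swelling. Her mice will be six weeks old, when wild-type plates look regular and gross swelling stands out against matched littermates. Sectioning to inspect the interiors would add work that her question does not need. She should go ahead with the scanning images and compare areas as planned.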